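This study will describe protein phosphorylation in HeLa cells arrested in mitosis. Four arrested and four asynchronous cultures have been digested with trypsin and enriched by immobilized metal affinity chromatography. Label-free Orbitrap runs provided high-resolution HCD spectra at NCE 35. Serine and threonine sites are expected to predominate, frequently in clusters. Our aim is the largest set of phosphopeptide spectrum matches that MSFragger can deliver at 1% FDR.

The customary choice would be variable phosphorylation, perhaps with labile offsets added as insurance. We will use the offsets by themselves, because few phosphates survive NCE 35 and intact forms therefore contribute little evidence. We anticipate about 15% more matches than the combined search would give, although the two would be comparable at NCE 25.

Phosphate will be absent from the variable modifications, including for clustered sites, whose peptides can be identified from a summed shift. Labile mode will use offsets of 0, 79.96633, 159.93266 and 239.89899, limited to S, T and Y. Delta mass localization and neutral loss removal will be active, the fragment remainder will be −18.01056, and no diagnostic or peptide remainder ions will be specified.

Shifts will be reported as variable modifications and validated with Percolator at 1% FDR. PTMProphet will then place sites in lability mode, without the phosphoric acid neutral loss. Since the gain may vary and concerns spectra, we will tally unique peptides and confidently localized sites separately.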